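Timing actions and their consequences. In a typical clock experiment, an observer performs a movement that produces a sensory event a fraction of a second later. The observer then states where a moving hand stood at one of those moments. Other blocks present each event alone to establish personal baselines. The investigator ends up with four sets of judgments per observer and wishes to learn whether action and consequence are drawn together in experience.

Reading inward mean shifts as perceptual attraction can turn occasional mistakes into a discovery. An observer who reports the wrong event on a fraction p of trials shifts each mean by p(d + bO − bA), where d is the delay and bO and bA are the outcome and action baseline biases. A few percent suffices for about 10 ms at a quarter-second delay, and significance testing offers no protection.

The evidence lies in the distributions. Align all judgments to the action, discarding none for being near the other event. For each observer, fix normal distributions centered on bA and d + bO, with their baseline variances.

Now maximize likelihoods under competing accounts. The null always samples the requested distribution. The false-report mixture samples the other with fitted probability p. Causal-inference models fit a prior belief in a causal link and integrate the signals, intermittently or partially, according to that link's posterior probability.

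Prefer an account when its AIC is lower by about 2.5 or more, having verified recovery in simulation. Present p, observers per model, and results before and after a preplanned exclusion of those favoring false reports. With means alone, conclude only that reports shifted.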